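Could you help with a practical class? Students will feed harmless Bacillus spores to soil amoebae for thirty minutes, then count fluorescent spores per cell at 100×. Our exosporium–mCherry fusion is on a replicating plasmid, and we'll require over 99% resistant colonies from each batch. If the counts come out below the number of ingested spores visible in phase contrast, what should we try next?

Start with what your batch test actually certifies. It confirms an early requirement, whereas the class depends on a late one, and such tests flatter a preparation because they miss whatever fails in between. Hydra researchers meet this when gadolinium gives them more engulfing cups without detectably more dye-filled vesicles. The cups may stall, though that isn't settled.

Your spores can likewise carry the marker without ending up with mature fluorescent protein attached. Students would underestimate feeding, or credit the amoebae with digesting a label that was never there.

Plasmid fusions often leave many spores dark even above 99% retention. Unequal partitioning is a possible reason, but an unproven one. So examine uneaten spores first: choose 300 in brightfield and score them against untagged spores. If darkness exceeds the drug-sensitive fraction, marker loss doesn't explain it. Then move the fusion into the amylase locus in single copy. Expect over 90% labelling but a weaker signal, and try it on the classroom microscopes beforehand.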